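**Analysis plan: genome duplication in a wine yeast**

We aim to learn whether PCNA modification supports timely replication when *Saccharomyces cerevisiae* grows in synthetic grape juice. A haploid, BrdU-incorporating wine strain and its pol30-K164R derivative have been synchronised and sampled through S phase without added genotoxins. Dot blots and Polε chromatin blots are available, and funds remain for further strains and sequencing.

**Rationale.** The existing contrast will measure the effect of the allele only. Its fission yeast counterpart appears hypomorphic: the bulk slowdown is largely absent from cells lacking the ubiquitin ligase Rad18, and the Polε deficit is undetectable in cells lacking either Rad18 or the SUMO ligase Pli1. Abolishing ubiquitylation there instead delays late regions, lowers loaded PCNA and increases single-stranded gaps. Evidence across laboratories conflicts, and SUMO is budding yeast's principal PCNA modification in undamaged S phase, so we will check each relationship afresh.

**Primary decision rule.** We will add rad18Δ, rad18Δ pol30-K164R and siz1Δ, which removes this species' main PCNA SUMO ligase. Modification will be assessed under denaturing conditions to preserve it. S-phase entry, progression and Polε binding will be judged individually. An outcome will be attributed to ubiquitylation only if it occurs in both rad18Δ and pol30-K164R and is no greater in the double mutant. Outcomes confined to pol30-K164R will be reported as effects of the substitution. The main ubiquitylation contrast will be rad18Δ against its parent.

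**Regional analysis.** This will proceed even if bulk curves overlap.

1. For every synchronous sample, G will equal its dot-blot signal divided by the post-replication signal.
2. For bins of about 300 bp, enrichment E will equal depth-normalised BrdU immunoprecipitate counts divided by unreplicated input.
3. Local replication will equal E × G divided by that bin's value after full replication.
4. Cumulative normal fits against G will provide strain comparisons at G = 0.25, 0.5 and 0.75.

We predict lagging late inter-origin regions and unaffected early origins.

**Supporting measurements.** Hydroxyurea-treated cultures will test origin usage. Late-S fractionation will quantify loaded PCNA, and labelled gap filling will assess gaps.

**Interpretation.** Negative single deletions will not rule out overlapping or different modifications. Any link to Okazaki fragment completion by Polδ will be presented as a hypothesis.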